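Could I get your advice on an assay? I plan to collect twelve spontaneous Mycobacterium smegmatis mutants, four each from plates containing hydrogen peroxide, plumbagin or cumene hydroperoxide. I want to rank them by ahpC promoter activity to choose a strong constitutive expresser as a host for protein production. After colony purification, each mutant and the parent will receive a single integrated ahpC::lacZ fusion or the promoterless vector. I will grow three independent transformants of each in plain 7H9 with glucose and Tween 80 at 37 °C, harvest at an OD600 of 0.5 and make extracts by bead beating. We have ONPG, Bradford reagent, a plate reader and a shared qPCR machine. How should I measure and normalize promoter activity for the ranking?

Think first about what the ranking is for. You want a host that drives an introduced ahpC promoter strongly without an inducer. A single integrated fusion in plain medium tests almost exactly that, and its output is a protein, which is what you eventually want to make.

Could the three selections make the mutants incomparable? They may yield different mechanisms of resistance, but all the strains will be purified and grown without oxidant, so temporary induction should be long gone. A mutation in the native ahpC promoter would be invisible to your fusion, but it would not help an introduced expression construct either. For the same reason, qPCR of native ahpC would answer a less useful question.

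Might oxidative stress damage the reporter? That is conceivable, but nothing here suggests it, and the assay takes place in diluted extract with reducing agent. Copy number is controlled by integration, while three independent transformants should expose an odd clone.

The denominator deserves more thought. Mycobacteria clump even with Tween, and mutants may break unequally, so optical density is a poor measure of what reaches the extract. Soluble protein from that same extract largely corrects for both. Your medium has no albumin to inflate the Bradford reading, and washing the pellets removes the Tween.

I would measure ONPG hydrolysis kinetically at 420 nm in cleared extracts, using Z buffer at a fixed temperature, and divide each initial slope by the protein added. Subtract the specific activity of that strain's promoterless control, then rank by the mean of its three transformants, expressed relative to the parent. As the one check, confirm that halving the extract halves the rate, since saturation would flatten the differences among your best candidates. Choose the highest strain, letting better growth settle near ties. I am confident that this will identify strong expressers, though less so that it will separate close neighbors.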